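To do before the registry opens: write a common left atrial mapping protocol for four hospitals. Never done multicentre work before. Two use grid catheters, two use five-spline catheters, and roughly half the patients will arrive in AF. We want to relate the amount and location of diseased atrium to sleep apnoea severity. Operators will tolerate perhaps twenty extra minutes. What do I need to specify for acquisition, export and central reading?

Standardise the rhythm and rate first, because they can shift voltage more than the effect you're seeking. I'd map everyone before ablation during coronary sinus pacing at 600 ms, cardioverting those in AF and waiting five to ten minutes. Shock early, once thrombus is excluded, so the wait overlaps with setup. Record the presenting rhythm, and analyse separately anyone who won't stay out of AF after two shocks.

- For acquisition, fix the catheter model, electrode spacing and bipolar filters, typically 30 to 300 Hz. Require at least 1,000 evenly distributed points, with interpolation and distance from the surface each limited to 5 mm. Use respiratory gating, reject ectopics and confirm contact in low-voltage areas. This should take 10 to 15 minutes.
- For export, require the complete pseudonymised study, including mesh, point coordinates, bipolar and unipolar electrograms, annotations and software version. Screenshots cannot be reanalysed. Grid sites should supply conventional bipoles too, since omnipolar and best-duplicate voltages read higher.
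- For central reading, use one pipeline, such as OpenEP, with readers blind to sleep results. Exclude the veins, appendage and mitral annulus, and use a fixed six-segment model. Make percentage area below 0.5 mV the primary outcome, with regional burden and median voltage secondary, since many patients will have little scar. Double-read 15 to 20% of maps.

Pacing at 600 ms misses tissue that loses voltage only at rates approaching AF. Where centres can spare the time, follow it with an otherwise identical map at 250 ms, provided 1:1 capture and blood pressure hold. It goes second because it can reinduce AF. Report zones low only at 250 ms as functional, separately from fixed zones low at 600 ms. Keep this exploratory and split by AF type, since paroxysmal patients may differ.

Catheter type is confounded with hospital, so estimate the sleep apnoea relationship within each centre and then pool, adjusting for age, sex, BMI, AF type and cardioversion. Exclude previous left atrial ablation or surgery. If operators won't cardiovert first, mapping after isolation is workable, provided every site does it and you exclude the ablated antra.

Standardise the sleep side as well, using one device, central scoring and testing before CPAP, and record hypoxic burden alongside the apnoea-hypopnoea index.

Before enrolment, have each hospital send two pilot cases through the entire pipeline. Give their mapping technicians a saved preset and a one-page checklist, since they control most of these settings.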